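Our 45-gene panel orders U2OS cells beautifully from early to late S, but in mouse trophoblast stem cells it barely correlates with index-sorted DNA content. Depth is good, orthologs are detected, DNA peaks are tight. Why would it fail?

My best bet is that the panel captures expression timing specific to U2OS. S-phase progression markers can transfer poorly between cell systems, and you have changed both species and cell type. Stem cells with a short G1 often keep replication transcripts fairly steady, so a gene can be well detected yet say little about position within S. Plot each gene against DNA content, including G1 and G2 cells. Mostly flat curves mean you need a new panel, while clear but shifted peaks mean you can refit the weights.

The next candidate is differentiation. Trophoblast stem cells readily leave the mitotic cycle or begin endocycling, and a 4C endocycling cell sits in the same tight peak as a G2 cell. Check whether your score tracks loss of Cdx2, Eomes and Esrrb or gain of Cdkn1c and Prl3d1. If the correlation returns among undifferentiated cells, restrict the analysis to those, and next time use subconfluent cultures with fresh FGF4 and heparin.

Also check whether histone genes drive the U2OS ordering. Most of their transcripts lack poly(A) tails, so that signal transfers poorly between library methods. Rescoring U2OS without them will tell you.

To rebuild, fit each gene's log expression as a smooth function of DNA content in your S-phase trophoblast cells, order cells using the genes that change, and validate on a held-out plate. If the stain is too coarse, sequence DNA and RNA from the same cells, with G1 controls, and fit against percent of the genome replicated, keeping cells at 10 to 90%. If that fails or is impractical, order cells by DNA content itself, using a twenty-minute, 10 micromolar EdU pulse on a parallel sample to place the S-phase boundaries.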